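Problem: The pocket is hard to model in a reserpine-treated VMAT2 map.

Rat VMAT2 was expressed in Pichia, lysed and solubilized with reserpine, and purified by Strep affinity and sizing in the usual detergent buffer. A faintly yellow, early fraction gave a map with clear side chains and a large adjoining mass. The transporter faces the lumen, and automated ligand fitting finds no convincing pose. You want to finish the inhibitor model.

Cause: Such maps arise when drug supplied during extraction either never binds or departs during purification, leaving resting transporter. Reserpine's near irreversibility in energized membranes does not prevent this. Early drug can also promote capture of a host complex, so the shifted fraction is no proof of binding or of an oligomer.

Remedy:

1. Model the present pocket as empty.

2. Most importantly, treat purified material with 100 µM reserpine, in excess over sites, and leave it on ice for two hours. Binding does not require a proton gradient.

3. Identify the adjoining mass by gel and by mass spectrometry against Pichia proteins. The color suggests a cofactor-bearing partner, such as cytochrome c oxidase.

4. If that partner improves alignment and depends on early drug, keep the extraction dose as well. Do not call it physiological without colocalization and co-immunoprecipitation.

Check: Results elsewhere are inconsistent, so this fix may not suit every construct. Freeze treated and untreated aliquots together, and look for new pocket density and opening toward the cytoplasm before building reserpine.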